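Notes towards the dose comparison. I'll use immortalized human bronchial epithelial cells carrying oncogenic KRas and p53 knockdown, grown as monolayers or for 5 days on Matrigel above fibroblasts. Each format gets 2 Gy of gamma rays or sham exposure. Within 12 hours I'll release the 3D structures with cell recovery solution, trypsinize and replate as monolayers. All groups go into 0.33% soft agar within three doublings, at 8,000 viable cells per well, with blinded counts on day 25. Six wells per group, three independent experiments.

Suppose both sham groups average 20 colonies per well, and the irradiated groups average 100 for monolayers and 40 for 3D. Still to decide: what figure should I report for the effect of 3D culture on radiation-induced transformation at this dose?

Soft agar scores the fraction of viable cells able to grow without anchorage. Some do so without irradiation, so the induced component is the irradiated count minus the matching sham count.

For monolayers, that is 100 − 20 = 80 colonies per 8,000 cells, or 1.0%. For 3D cultures, it is 40 − 20 = 20 colonies, or 0.25%. The ratio of induced frequencies is 0.25.

Could recovery from Matrigel discard the transformation-prone cells? A general loss of cells would not matter, because I seed equal viable numbers. Selective loss of a susceptible subpopulation should also lower the 3D sham count, yet both shams give 20. To produce this result, recovery would have to remove about three quarters of the radiation-induced colony formers while sparing the spontaneous ones, within hours of exposure. There is little reason to expect that from a gentle release of whole structures, so I'll take the counts as they stand.

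I'll calculate the sham-subtracted frequencies within each experiment and base the confidence interval on the three independent experiments, treating wells as technical replicates. Comparing 40 directly with 100 gives a 60% reduction, but that includes background colonies.

The figure to report is a 75% reduction in radiation-induced transformation at 2 Gy in 3D culture, measured as anchorage-independent growth. Alongside it I'll give the raw counts and the increases over sham, fivefold for monolayers and twofold for 3D.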